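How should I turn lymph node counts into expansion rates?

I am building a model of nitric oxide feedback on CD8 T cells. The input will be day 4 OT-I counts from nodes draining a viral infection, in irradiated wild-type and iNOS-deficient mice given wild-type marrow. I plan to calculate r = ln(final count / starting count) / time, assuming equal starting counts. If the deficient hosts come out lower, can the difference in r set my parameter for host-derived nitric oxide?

Best answer: That formula would book differences in cell arrival as differences in division. Irradiated iNOS-deficient hosts with wild-type marrow fail to trap lymphocytes in draining nodes, and their day 4 specific counts fall far below those of control chimeras. Intact knockouts reach about twice the wild-type count, so your feedback term could get the wrong sign.

Why does trapping fail? The mechanism is unsettled, but your choice of data to fit doesn't depend on it.

Obtain total cell counts from the same nodes in infected and uninfected mice of each chimera type, irradiated together and given the same marrow. Divide infected by uninfected totals within each type. A clearly smaller rise in deficient hosts disqualifies r as a simple expansion rate. Then check whether the chimera's specific response shifts in the same direction as that of unirradiated knockouts. Do this even if swelling is normal, since wild-type hosts with deficient marrow trap lymphocytes and still respond poorly.

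Fit rates where swelling is comparable and the directions agree. Otherwise, mark the host term as unresolved and leave those counts out of its estimation.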